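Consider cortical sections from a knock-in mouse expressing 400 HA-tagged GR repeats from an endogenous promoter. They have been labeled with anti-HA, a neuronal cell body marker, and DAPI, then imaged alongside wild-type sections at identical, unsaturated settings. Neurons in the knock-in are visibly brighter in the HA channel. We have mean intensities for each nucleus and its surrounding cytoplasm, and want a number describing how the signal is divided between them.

Each compartment's intensity is I = B + kE, where B is background, E is accessible epitope concentration, and k is detection gain. For long, endogenously expressed polyPR, kE can be negligible with both tag and repeat antibodies, so expression must be established from transcripts and denatured lysate. This protein is polyGR and stains above background, so ordinary image analysis applies.

Estimate B for each compartment from wild type. Subtracting it and dividing cancels k:

R = (I_cyt − B_cyt)/(I_nuc − B_nuc).

Calculate R from each mouse's mean intensities. Values above one indicate cytoplasmic enrichment.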